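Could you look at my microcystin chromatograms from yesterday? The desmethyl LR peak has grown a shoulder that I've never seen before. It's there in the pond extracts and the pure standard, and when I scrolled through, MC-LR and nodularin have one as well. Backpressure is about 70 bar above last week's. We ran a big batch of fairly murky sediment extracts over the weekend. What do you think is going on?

I can't see the traces here, but your description points to a partly blocked guard or column inlet frit from the sediment extracts. Debris makes the sample enter the column unevenly, which distorts every peak and raises the pressure. A new isomer wouldn't appear in the pure standard and nodularin as well.

I'd work through it in this order, injecting a standard after each change:

- Remove or replace the guard and any inline filter. If pressure and peak shape recover, fit new ones and carry on.
- If the pressure stays high, check it with a union in place of the column. An unusually high reading there means a blockage in the system, often the needle seat or tubing.
- If the column is responsible, disconnect it from the MS and backflush to waste at half your usual flow, provided the manufacturer allows reversal. Use about 20 column volumes each of 90:10 water/acetonitrile, acetonitrile and isopropanol, slowing further for the viscous isopropanol. Return through acetonitrile and re-equilibrate in the normal direction. If reversal isn't allowed, wash forwards, though that removes adsorbed material better than particles.
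- If the pressure recovers but the shoulders remain, remake the inlet connection to exclude a gap. Shoulders after that suggest a void or permanent fouling, and the column needs replacing.

If you have a spare column, swapping it in with a new guard is the fastest way to confirm the diagnosis and get running again.

Reinject yesterday's samples once the standard looks right, especially for desmethyl LR, where a distorted peak could hide a real isomer. Check the weekend's QCs and pressure traces too, to see when the trouble began and which sediment samples need repeating.

For future sediment batches, spin the extracts at about 15,000 g for ten minutes after the final dilution, since adding water can precipitate more material. Follow with a 0.2 µm filter checked for microcystin recovery, and use SPE for the dirtiest ones.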